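On a DNA microarray, a shallow artifact stretching across fifty probes can outscore a real deletion covering three. The score grows with length as well as signal strength, so raising the threshold sacrifices many small, true variants while doing little to purify the list.

Electrical recordings from tiny tumour-dwelling immune cells pose a related problem. Their proton currents are slight, and leak displaces the voltage at which they seem to change direction. Quality standards devised for robust cells would probably throw many good recordings away. In each field, the test asks for something that one class of real cases cannot supply.

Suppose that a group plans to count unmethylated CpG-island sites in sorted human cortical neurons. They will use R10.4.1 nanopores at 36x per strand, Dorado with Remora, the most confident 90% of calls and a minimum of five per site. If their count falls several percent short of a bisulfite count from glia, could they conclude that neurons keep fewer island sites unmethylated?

To be counted, a neuronal site must clear a confidence bar five times. Certain CpGs probably fall short on nearly every read, much as short deletions and slight currents miss their marks. Since these sites appear to be mainly unmethylated, filtering alone could produce the supposed difference between cell types.

Even at 36x, removing the least-confident tenth of calls can eliminate around a tenth of island sites, which no calculation from average depth would suggest. The group should keep total and passing counts at each position under one genome-wide threshold, and report filter losses for islands separately from low coverage. They should treat lost sites as unknown, and assay a sample of them by bisulfite in the neuronal DNA before claiming any deficit.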